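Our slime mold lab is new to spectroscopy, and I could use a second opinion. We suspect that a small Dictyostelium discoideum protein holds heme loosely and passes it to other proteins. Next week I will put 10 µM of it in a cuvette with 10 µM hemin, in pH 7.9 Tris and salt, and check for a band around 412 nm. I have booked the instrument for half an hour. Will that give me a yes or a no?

It can give you a yes, if a clear, stable band appears that hemin alone lacks. A no takes longer. With the bacterial protein HtpA from Shewanella oneidensis, the band takes upwards of four hours to appear without reductant, and 5 mM dithiothreitol (DTT) both hastens and enlarges it. Your protein may be quite different, but a similar lag would outlast your booking.

Reserve six hours. Run your mixture with and without 5 mM fresh DTT, and start hemin-only and protein-only tubes for each. Hold them in the dark at 20 °C, scanning from 300 to 600 nm initially, at 30 minutes and hourly. Correct for buffer and subtract both controls of matching age.

Let any late or DTT-dependent band plateau, and verify that a nonbinding protein treated alike gives none. If nothing develops, check folding and try sodium dithionite without oxygen, with matched controls, before reporting binding as undetected.

A labmate reading along asks, "Do we actually know why HtpA is so slow, or why DTT helps?"

The explanation isn't settled. DTT might reduce the heme iron to a form that HtpA prefers, or it might alter the protein, perhaps by opening disulfide bonds. The paired reactions are useful in either case, so book the full day.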